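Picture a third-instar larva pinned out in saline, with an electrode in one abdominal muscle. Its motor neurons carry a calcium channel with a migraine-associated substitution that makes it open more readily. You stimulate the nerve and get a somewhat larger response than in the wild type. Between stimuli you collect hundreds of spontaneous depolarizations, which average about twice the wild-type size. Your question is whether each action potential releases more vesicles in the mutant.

Divide response by mini, and you may conclude that the mutant releases fewer. But your denominator probably includes packets of several vesicles. You might remove calcium or add tetrodotoxin, and the giant events will indeed vanish. The remainder can still be large enough to cost you about 40% of your count.

So make the nerve deliver vesicles one at a time. With no blocker present, reduce calcium until four stimuli in five release nothing. Find that concentration separately for each genotype, because at 0.14 mM a mutant may still average two vesicles or more. Give several hundred strong shocks, keep responses with the proper latency, and plot their amplitudes. The center of the first peak beyond zero is your quantum, q. Averaging all successes would let doubles back in.

Now take your original response, V, and compute V/[q(1 − V/D)], where D is the driving force at rest. Both salines must give similar resting potentials and input resistances.

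The evidence for those packets is indirect, so compare your peak with wild-type minis. A match favors packets, while a persistently higher peak suggests larger quanta.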